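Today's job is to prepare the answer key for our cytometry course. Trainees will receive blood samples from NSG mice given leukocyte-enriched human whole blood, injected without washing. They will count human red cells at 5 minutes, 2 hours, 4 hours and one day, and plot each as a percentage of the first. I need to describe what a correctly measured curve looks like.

My key should show a rise above 100% across 2–4 hours, then very little at one day. Requiring a steady fall would penalize good work. The trainees' first sample catches a trough, with some human cells already held outside the circulation, and their apparent release lifts subsequent values. I won't include an opening dip, since that is over before the plot begins. The rise is variable and not widely documented, so I'll grade direction only. Co-injected fluorescent mouse red cells, if they stay level, will help exclude sampling error.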